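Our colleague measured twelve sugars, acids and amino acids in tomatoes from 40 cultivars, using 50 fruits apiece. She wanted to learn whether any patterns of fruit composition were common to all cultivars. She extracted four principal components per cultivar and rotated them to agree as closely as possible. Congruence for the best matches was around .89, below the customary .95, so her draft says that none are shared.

That conclusion does not follow. Every separate PCA bends toward its own sample's noise. Even with the best rotation, exactly shared components can miss .95 something like half the time at moderate noise. She should make sharing a constraint and measure its price, as follows.

1. Standardize each compound within each cultivar. Set the total number of components, Q, from biological knowledge if possible. Scree plots often suggest too few, so also run the second choice.

2. Write cultivar i in cluster k as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C contains Q−s common loading columns, Bₖ contains s specific ones, and scores are uncorrelated with unit variance within cultivars.

3. Start C from the pooled data and Bₖ from each cluster's residuals. Take the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ counts fruits. Regress all stacked data on the common scores to update C, and each cluster's data on its specific scores to update Bₖ. Repeat until convergence.

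4. Move each cultivar to its best-fitting cluster and refit until none moves. Keep the best of 25 random partitions plus one from the all-specific model. Pick the cluster count by a scree test on all-specific fits.

5. For every s from 0 to Q, calculate R(s) = 1 − residual sum of squares / total sum of squares. Choose the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. This step answers her question, since components that gain almost nothing from being freed can be treated as shared. Plot the curve too, because the ratio cannot select either end. If Q is below four, take the smallest interpretable s after which fit levels off.

6. Rotate C and each Bₖ separately, and report C as shared.

Before rewriting, she should confirm that starts agree and compare neighboring models. Similar specific components can masquerade as common, and when every count is chosen from the data, the full model may be right only about half the time.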